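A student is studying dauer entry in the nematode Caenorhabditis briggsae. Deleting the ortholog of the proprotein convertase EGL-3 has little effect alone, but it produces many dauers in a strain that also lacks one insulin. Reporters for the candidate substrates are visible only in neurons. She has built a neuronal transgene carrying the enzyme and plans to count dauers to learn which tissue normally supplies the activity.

**1. If her transgene rescues, has she found the normal source?**

No. She has shown that neurons can supply enough enzyme. Convertases pass through the secretory pathway and may meet precursors after release. In insulin-dependent dauer formation in C. elegans, intestinal enzyme can rescue at least as well as neuronal enzyme, although the key substrates are detected only in neurons. That evidence is thin, and results differ between labs for unknown reasons. Other phenotypes are rescued fully from particular neurons and not from intestine, so she must check how her own species behaves.

**2. How should she extend the rescue experiment?**

She should keep the insulin deletion, which exposes the defect, and map enzyme and substrates separately with reporters that retain their genomic context. She should then express the enzyme in neurons, in its other native tissues, and in one tissue that normally lacks it. Any of these might rescue, so non-transgenic siblings are her negative controls.

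Fractional rescue is (M − T)/(M − B), where M, T and B are the dauer frequencies of the double mutant, the transgenic animals and the insulin single mutant. Before ranking tissues, she should compare expression levels and check her promoters with a cell-bound protein, such as the insulin receptor in its own mutant.

**3. What would settle her question?**

The decisive step is to remove the endogenous enzyme from each native tissue in the sensitized strain and see where its loss increases dauers. Single-copy rescue then tests whether a modest dose suffices.

If a distant tissue rescues, she should delete the proposed substrates to see whether rescue depends on them. She should also blot tagged substrate from rescued animals beside enzyme-null and uncleavable controls. Both reducing and non-reducing gels are needed, because a terminal tag on a reducing gel can miss a failed distal cut.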